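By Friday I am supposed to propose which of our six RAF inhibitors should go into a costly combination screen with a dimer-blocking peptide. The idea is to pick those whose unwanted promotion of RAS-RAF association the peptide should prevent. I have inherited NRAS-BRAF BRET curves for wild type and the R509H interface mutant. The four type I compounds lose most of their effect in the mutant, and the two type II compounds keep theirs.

The quick answer would be to send the four forward as dimer dependent and drop the other two. But R509H could produce that split even if all six work the same way. It tends to weaken type I binding severalfold, whereas type II compounds can bind it normally and still dimerize it. I could spend the budget on a list that merely sorts compounds by their affinity for a mutant.

So my priority is twelve binding constants, covering six compounds on two purified kinase domains. I will use a europium anti-tag antibody and a fluorescent ATP-site tracer, find the tracer Kd on each domain, and run TR-FRET competition curves. The conversion is Ki = IC50 / (1 + [tracer]/Kd). Any IC50 near the protein concentration needs repeating with less protein, or I may miss a real difference.

Next comes kinase-domain BRET, to see whether each drug dimerizes either protein at the doses in the inherited files.

Then I will work out mutant over wild type for Ki, dimer EC50 and NRAS association EC50, with the raw signal heights alongside. Poorer binders get proportionally higher doses in case their responses have simply moved off the plate. I won't divide out the Ki shift, because an isolated domain doesn't tell me occupancy in cells. Even a much larger cellular shift remains a hint until that occupancy is matched.

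A compound earns its place on this evidence if binding holds, dimers vanish and association vanishes too. It can be dropped if association survives under those same conditions. A loss with impaired binding, or a survival with dimers present, justifies neither choice.

For supporting evidence, I will see whether dimer-enhancing E586K lifts basal association and whether the two cellular potencies track across our series, though neither proves necessity.

Friday's proposal will request these measurements and say that the current curves cannot yet rank the six.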